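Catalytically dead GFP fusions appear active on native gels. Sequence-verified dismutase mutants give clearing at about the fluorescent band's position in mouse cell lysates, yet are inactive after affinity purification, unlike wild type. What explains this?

Assuming these are SOD1 constructs, my best bet is endogenous mouse SOD1, which can run very close to SOD1-EGFP on 7.5% Tris-glycine native gels and is invisible in the GFP scan. Mouse MnSOD (SOD2) could also overlap. Affinity purification removes the host enzymes, leaving the mutants inactive while wild type retains its own activity.

Another candidate is a heterodimer between the dead fusion and active mouse SOD1. This fits less well because the partner should at least partly copurify, although it could be lost during lengthy washes. Heterodimers usually run between the fusion homodimer and endogenous SOD1, so may not resolve here.

To distinguish them, run untransfected, mutant and wild-type lysates on duplicate gels. Scan GFP before staining and notch a corner for alignment. Preincubate and stain one gel with 2 to 5 mM KCN, which inhibits SOD1 but spares SOD2 (use a hood, keep it away from acid and collect the waste separately). Purified wild type is your inhibition control.

Clearing at the fusion's position in untransfected cells is mouse SOD1 if cyanide abolishes it, and SOD2 if it survives. A cyanide-sensitive band found only with the fusion points to a heterodimer. If you would rather avoid cyanide, blot a native gel for SOD1, SOD2 and GFP.

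For SOD1 overlap, use tdTomato fusions for activity gels, confirming separation in your system, and keep GFP for imaging and denaturing westerns. For either overlap, you can also run longer or change the acrylamide percentage. For heterodimers, use Sod1 knockout cells. Meanwhile, base your activity conclusions on the purified proteins.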